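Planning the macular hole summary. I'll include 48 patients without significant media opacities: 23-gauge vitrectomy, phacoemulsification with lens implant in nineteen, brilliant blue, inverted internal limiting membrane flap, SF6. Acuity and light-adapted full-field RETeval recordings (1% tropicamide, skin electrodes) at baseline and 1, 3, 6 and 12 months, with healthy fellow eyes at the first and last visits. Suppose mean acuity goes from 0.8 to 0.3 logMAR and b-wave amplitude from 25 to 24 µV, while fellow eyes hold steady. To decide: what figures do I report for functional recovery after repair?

Steady fellow eyes argue against recording drift, but cannot reveal the effects of lens surgery in the operated eye. For lens replacement to explain a mean gain of 0.5 logMAR, the nineteen combined cases would each need to gain about 1.3 logMAR from it alone, which is implausible without significant opacities. A rough allowance of 0.1 each contributes only 0.04 to the cohort mean. Replacing a fairly clear lens should likewise change the dilated photopic response little, and surgical inflammation should have settled by twelve months. Cataract developing in eyes left phakic would, if anything, hide some recovery.

A wrong conclusion could also come from treating the flat b-wave as failed recovery. The full-field response sums cone pathway activity across the retina, and the area of a macular hole contributes very little. Successful closure should therefore leave it about the same. The 1 µV fall is 4%, small beside ordinary variation with skin electrodes, although such recordings cannot exclude local damage from peeling or dye.

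The figure to report for functional recovery is the acuity improvement from 0.8 to 0.3 logMAR: a gain of 0.5, equivalent to five lines or about 25 letters, or roughly 6/38 to 6/12. The b-wave should be reported separately as essentially unchanged, 25 to 24 µV with stable fellow eyes, consistent with preserved overall cone pathway function. Both should carry confidence intervals for the paired change. A breakdown by lens surgery is a useful addition, but is unlikely to alter the conclusion.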